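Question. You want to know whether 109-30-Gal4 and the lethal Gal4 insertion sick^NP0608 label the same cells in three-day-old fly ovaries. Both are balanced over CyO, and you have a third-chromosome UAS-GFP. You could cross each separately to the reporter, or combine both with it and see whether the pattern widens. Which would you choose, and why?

Model answer. Combining the lines assumes that each tool is intact apart from its advertised job. Established stocks often lack some function, which goes unnoticed until an experiment depends on it. Some cultured fly cells, for instance, move clock proteins into the nucleus slowly, probably for want of a transport factor, and the delay can pass for clock timing.

Here the missing function belongs to the gene that the driver landed in. 109-30-Gal4 is itself a *sickie* (*sick*) mutant, and fails to complement sick^NP0608. Adults with both would make up about none of the progeny instead of a third, leaving nothing to image. I would cross each line separately to UAS-GFP, dissect straight-winged daughters of equal age, and compare their patterns.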